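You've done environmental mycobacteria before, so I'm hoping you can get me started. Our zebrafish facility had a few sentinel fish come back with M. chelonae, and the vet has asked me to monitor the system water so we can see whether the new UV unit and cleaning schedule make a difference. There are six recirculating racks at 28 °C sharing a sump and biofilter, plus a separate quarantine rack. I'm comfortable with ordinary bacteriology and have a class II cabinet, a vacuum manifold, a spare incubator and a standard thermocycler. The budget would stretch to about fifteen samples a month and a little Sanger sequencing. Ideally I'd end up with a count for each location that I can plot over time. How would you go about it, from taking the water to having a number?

I'd use membrane filtration with mild decontamination, starting before the changes if possible.

1. Monthly, collect 500 mL in triplicate from the sump, UV inlet, UV outlet, one rack outflow and quarantine, keeping timing consistent relative to cleaning.
2. That day, treat with 0.005% cetylpyridinium chloride for 30 minutes. This kills some M. chelonae, so check recovery once with spiked water.
3. Filter 1, 10 and 100 mL through 0.45 µm membranes, diluting small portions with sterile water, and rinse. Include a blank.
4. Incubate on Middlebrook 7H11 with OADC at 30 °C, bagged, reading on days 4, 7, 14 and 21. Add PANTA antibiotics if overgrown or mostly not acid-fast.
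5. Count each colony type, confirm by acid-fast staining and sequence hsp65 from representatives. Stain colonies from every sample, since other organisms surviving treatment can dominate plates from bacteria-rich water.
6. Using plates with roughly 10 to 80 colonies, divide acid-fast counts by litres filtered and plot on a log scale.

Swab tank walls occasionally too, since UV leaves biofilm untouched.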